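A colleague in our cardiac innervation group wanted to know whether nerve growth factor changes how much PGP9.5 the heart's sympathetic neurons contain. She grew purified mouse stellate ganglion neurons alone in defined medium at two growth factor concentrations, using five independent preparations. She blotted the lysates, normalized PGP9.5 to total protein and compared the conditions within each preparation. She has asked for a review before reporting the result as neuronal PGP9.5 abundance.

Her approach is sound. The concern with PGP9.5 in cardiac work arises when the sample contains heart muscle. The protein, also known as UCHL1, is expressed by cardiomyocytes, which on limited evidence supply something like three quarters of it in healthy mouse myocardium and account for its increase after infarction. That is why a ventricular homogenate cannot report innervation.

These lysates came from purified neurons grown alone. There were no cardiomyocytes to contribute to the band, and her question concerns the amount of protein in the cultured cells. She can finish the analysis in the ordinary way.

1. Confirm that the band runs at the expected size, about 25 kDa, and that the exposure is unsaturated. A dilution series will show whether both the band and the total protein stain are in their linear ranges.
2. Subtract local background by the same rule in every lane, so that uneven membrane staining does not favor either condition.
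3. Divide each band by the total protein signal in its lane to account for loading and transfer.
4. Average any technical replicates. For each preparation, divide the value at the higher concentration by the value at the lower one, using samples from the same membrane.
5. Analyze the five log ratios, and report their back-transformed mean with a confidence interval. The preparation is the experimental unit, because wells from one dissection are not independent.
6. Show all five pairs, and describe the outcome as PGP9.5 abundance relative to total protein in cultured stellate neurons.

She has no need for a troponin co-stain, tissue sections or a cardiomyocyte knockout control. Those serve to separate muscle from nerve, and her culture has already done that. The result can be reported as she proposed.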